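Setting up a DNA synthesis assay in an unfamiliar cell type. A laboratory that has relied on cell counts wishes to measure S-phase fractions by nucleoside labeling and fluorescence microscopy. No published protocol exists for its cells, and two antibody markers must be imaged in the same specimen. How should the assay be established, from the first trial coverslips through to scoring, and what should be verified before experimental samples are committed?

Use EdU with click detection, which avoids the DNA denaturation that BrdU requires and usually preserves epitopes.

1. Optimize both antibodies on subconfluent coverslips, reserving channels for DAPI and a far-red azide.
2. Test 1, 5, 10 and 20 µM EdU for 30 and 120 minutes, including a no-EdU control and a known proliferating line.
3. Fix in 4% formaldehyde for 15 minutes and permeabilize in 0.5% Triton X-100 for 15 minutes.
4. Click for 30 minutes using fresh ascorbate and buffers without sodium azide. Wash, block, and add antibodies and DAPI.
5. Choose the lowest dose and shortest pulse giving clearly separate populations, since long pulses inflate the fraction.
6. Segment nuclei on DAPI, threshold against the negative control, and score at least 500 per condition in each of three independent cultures.

Before committing samples, verify that 2 mM hydroxyurea, added 30 minutes ahead, suppresses labeling, that single stains show no bleed-through, and that automated scoring matches manual counts. Cells with intermediate DNA content should be EdU positive.

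If the control line fails, replace the click reagents. If only the new cells label weakly, try thymidine-free medium, then another analog such as BrdU, since cells can incorporate one nucleoside poorly and another well. Failing that, fall back on PCNA foci. If clicking damages an epitope, stain and postfix first, or use picolyl azide with less copper.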